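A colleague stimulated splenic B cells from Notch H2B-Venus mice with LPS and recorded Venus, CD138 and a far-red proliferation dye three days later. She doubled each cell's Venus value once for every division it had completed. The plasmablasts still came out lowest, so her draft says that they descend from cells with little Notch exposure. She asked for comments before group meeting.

First take one division peak, split it by CD138 level, and plot the percentage of Venus-low cells. Expect it to climb with CD138, a difference that doubling per division cannot correct. Differentiating cells may lose reporter faster, although no mechanism is established, or their founders may have started dim. Even that would not show weak exposure: roughly half of marginal zone cells are dim yet rich in the Notch target Hes1, and these seem readier to differentiate. She should withhold the claim until she has measured Hes1 in bright and dim founders and cultured them separately.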